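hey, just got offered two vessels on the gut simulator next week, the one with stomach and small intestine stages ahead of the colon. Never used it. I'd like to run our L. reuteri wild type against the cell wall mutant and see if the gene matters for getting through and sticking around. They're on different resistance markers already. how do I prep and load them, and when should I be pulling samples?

I'd mix them 1:1 and run the competition in both vessels, so each has its own control. Ask the operator today about volumes, transit times and whether the colon community is already stabilized, since that can take two weeks.

1. This week, plate some colon fluid on MRS with each antibiotic to check background, and confirm each strain grows only on its own selection. Also compare their shape and bile survival in mid-log and overnight cultures. Some wall mutants look normal in stationary phase, so an overnight inoculum can hide a large defect, though yours may not behave that way.
2. Grow them separately in MRS at 37°C, anaerobically and without antibiotics. If the mutant's defect varies with phase, give one vessel both strains at mid-log and the other both at 16 to 18 hours, and replicate later. Otherwise, use overnights for both.
3. Wash in PBS, match viable counts using ODs calibrated by plating, and mix. Load into the stomach with the feed at about 10^8 CFU/mL, plating the input immediately.
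4. Sample midway through and at the end of the stomach and small intestine stages, then the colon at 0, 4, 8 and 24 hours and daily for about five days.
5. Dilute straight into neutral buffer and plate on both selections. Include plain MRS before the colon, since antibiotics can undercount injured cells.

For getting through, compare the mutant to wild type ratio with that vessel's input. For sticking around, compare it with colon entry, and check counts against expected washout. Add mucin carriers if you mean attachment. Report the inoculum phase, and don't call the gene dispensable from overnights alone.

Check for chains or clumps under the microscope, since those skew CFU in wall mutants. If yours clumps with wild type, use one strain per vessel and treat it as a pilot.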